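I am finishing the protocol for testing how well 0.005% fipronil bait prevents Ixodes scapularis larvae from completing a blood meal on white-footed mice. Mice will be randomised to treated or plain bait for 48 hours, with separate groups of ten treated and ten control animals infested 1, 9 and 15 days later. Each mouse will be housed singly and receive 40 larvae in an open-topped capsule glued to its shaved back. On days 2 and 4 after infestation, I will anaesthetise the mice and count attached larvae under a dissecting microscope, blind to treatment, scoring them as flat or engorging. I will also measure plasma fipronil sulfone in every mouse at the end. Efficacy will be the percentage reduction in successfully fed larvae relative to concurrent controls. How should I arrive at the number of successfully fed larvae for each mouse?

Your last count falls in the middle of the period when larvae finish feeding. They generally drop off after about three to five days, and your capsule is open, so by day 4 many of the successful ones may have left. Larvae killed by fipronil can also fall off or be groomed away. An empty attachment site could therefore mean either of the two outcomes you want to distinguish.

Think about what that does to the obvious calculations. If you count engorging larvae still attached on day 4, you miss the early finishers in the controls and may credit treated mice with larvae that will never finish. If you subtract day 4 from day 2 and call the difference fed, you risk counting poisoned larvae as successes. Restricting that subtraction to larvae already engorging helps only partly, because a larva has to feed to take in the drug and may swell before it dies. I would expect that to matter most at day 15, when drug levels are lower and killing is probably slower.

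The rest of the design is sound. Randomisation and concurrent controls deal with differences among mice and tick batches, and blinding protects your scoring. But controls cannot cancel an error that works differently in the treated arm, and plasma sulfone tells you about exposure without telling you where a larva went. I am confident that the attachment counts alone cannot give you your endpoint. Fortunately, single housing means that any larva you recover can be assigned to its mouse.

So collect them. Keep each mouse on a wire floor over a shallow tray of water from infestation onward, with the rim greased to prevent escape. Search the tray, cage and capsule daily, still blind, through about day 7 or until none remain attached, and take the terminal blood sample after that. Count a larva as successfully fed only if you recover it detached, replete and alive, and calculate efficacy from those counts per mouse, keeping days 2 and 4 as supporting observations. Reconcile each animal's total against the 40 applied, and report any you cannot find as missing, never as fed.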